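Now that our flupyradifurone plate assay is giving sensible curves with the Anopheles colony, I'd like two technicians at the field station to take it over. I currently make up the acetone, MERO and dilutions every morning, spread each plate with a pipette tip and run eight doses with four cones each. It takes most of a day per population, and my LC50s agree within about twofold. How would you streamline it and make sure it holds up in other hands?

Twofold agreement is reasonable, so I'd concentrate on standardising the spreading, the step most likely to vary between people.

1. Supply ready-made dilutions in single-use glass vials with PTFE-lined caps. Keep your exact MERO concentration, as potency on plates may depend strongly on it. Store at −20°C, warm before opening and check against fresh solutions.
2. Fix the volume, spreading template, drying time, temperature and humidity, and film yourself coating and scoring.
3. Cut to five or six doses with three cones each, plus MERO controls, repeated over three days. For routine screening, one diagnostic dose validated on your plates is enough. Flupyradifurone can be around a hundred times weaker on plates, so the bottle dose could make susceptible mosquitoes look resistant.
4. Have everyone test their own and each other's coded plates on three days, which separates coating from handling differences. Accept LC50s within twofold of yours without consistent bias.
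5. Include colony mosquitoes near their LC50 in every run, repeating if they drift or control mortality exceeds 20%.

If coating still varies, switch to bottles and establish a new colony baseline, starting at much lower doses.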